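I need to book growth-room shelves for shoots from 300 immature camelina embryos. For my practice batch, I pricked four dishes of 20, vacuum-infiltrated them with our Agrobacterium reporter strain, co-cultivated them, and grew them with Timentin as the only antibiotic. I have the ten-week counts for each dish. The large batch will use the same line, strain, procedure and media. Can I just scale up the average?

Yes, direct scaling is appropriate. Forecasts for these embryos can come out too low when a practice batch omits wounding or inoculation, because the two together may stimulate more shoots than either suggests alone. Yours received both, under the conditions you will use again, so any stimulation is already counted. You need neither a correction factor nor another pilot.

Divide the adventitious shoot count in each dish by the 20 embryos you started with, including any that failed. Average the four values and multiply by 300. Divide that total by the number of shoots you put in a rooting vessel, round up, and convert vessels to shelf area.

Repeat the arithmetic with your poorest and best dishes to get a rough planning range, and book toward its upper end if extra space is hard to obtain later. Keep embryo stage and bacterial density consistent as you scale up. When the shoots are elongating, count them again, prepare rooting medium to match, and release any shelves you will not need.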